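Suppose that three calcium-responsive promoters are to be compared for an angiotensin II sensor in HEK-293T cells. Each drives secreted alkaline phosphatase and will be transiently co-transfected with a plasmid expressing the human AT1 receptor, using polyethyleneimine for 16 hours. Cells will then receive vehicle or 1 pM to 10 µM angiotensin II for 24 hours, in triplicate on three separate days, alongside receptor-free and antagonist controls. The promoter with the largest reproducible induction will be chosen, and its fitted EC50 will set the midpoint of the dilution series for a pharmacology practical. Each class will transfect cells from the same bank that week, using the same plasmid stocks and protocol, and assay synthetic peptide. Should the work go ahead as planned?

AT1 receptors desensitise and internalise within minutes of stimulation, so calcium signalling will not hold steady for 24 hours. Secreted alkaline phosphatase is stable and accumulates, however, so the readout sums whatever transcription occurred. A promoter that responds poorly to a fading signal will show less induction, which is a legitimate reason to reject it for this sensor.

Angiotensin II can also be degraded by peptidases from the cells and any serum, and receptor uptake may deplete the lowest doses. The fitted EC50 could therefore lie above the value from a brief calcium assay. That would matter if it were reported as a binding affinity or used to infer hormone levels in blood. Here it only centres a dilution series for synthetic peptide under the same protocol, so the classes will experience much the same losses, already built into the estimate.

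Receptor abundance rises and falls after transient transfection, and differences in receptor reserve can shift the EC50. Three separate days sample that variation, while fresh transfections from the same bank and plasmid stocks leave little room for long-term drift. Even a threefold shift in student hands is only half a log unit, small against a response that typically takes about two log units to climb from 10 to 90 percent. The initial range spans seven log units and should capture both plateaus.

Finally, polyethyleneimine stress or basal receptor activity could drive reporter production without any peptide. Vehicle wells share that background, and the receptor-free and antagonist controls establish whether the additional signal comes through AT1. Requiring reproducible induction also guards against a promoter winning through one unusually low baseline.

The work should go ahead as planned. The promoter and midpoint are being chosen under the conditions in which they will be used, and are very likely to serve the practical well.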